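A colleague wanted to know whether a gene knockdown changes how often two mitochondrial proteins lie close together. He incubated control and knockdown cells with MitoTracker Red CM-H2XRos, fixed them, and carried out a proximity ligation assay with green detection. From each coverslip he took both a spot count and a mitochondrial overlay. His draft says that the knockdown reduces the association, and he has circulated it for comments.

The overlays are useful if they show single optical planes, but the conclusion needs counts from cells without MitoTracker. Loading this dye before fixation can itself decrease detectable spots. Because a knockdown may change the membrane potential that drives uptake, the two groups need not be affected equally.

He should seed duplicate sets for each condition and repeat, stain just one, and take both through the assay together. The unstained set supplies the result: total spots divided by nuclei, from whole-cell maximum projections at a shared threshold set with unstained negative controls. The stained set supplies localization and mitochondrial volume per cell, although immunofluorescence on further coverslips is better for content if potential differs. Should content change, he should add mean dye-free spots per cell divided by mean content per cell.

Support for the dye effect is narrow, covering 500 nM for 30 minutes with green Duolink detection, and its size is unknown. He can estimate it in each group as one minus the stained-to-unstained ratio of spots per cell, using identical imaging.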